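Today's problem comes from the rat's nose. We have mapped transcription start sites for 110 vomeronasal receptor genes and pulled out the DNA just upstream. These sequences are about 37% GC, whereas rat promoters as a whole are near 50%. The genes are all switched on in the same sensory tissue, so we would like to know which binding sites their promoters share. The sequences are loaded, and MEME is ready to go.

Run the search twice, once with a background built from DNA around these genes and once with one built from all rat promoters, and pool the candidates. Why not just use the matched background? Because it makes short AT-rich words look ordinary, so real sites, such as homeodomain sites, can go unreported. The genome-wide model can recover them, but it can also admit artifacts. So control for composition afterwards. Ask separately whether each candidate is enriched over dinucleotide-preserving shuffles, concentrated near the start site, and better conserved than other promoter bases.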